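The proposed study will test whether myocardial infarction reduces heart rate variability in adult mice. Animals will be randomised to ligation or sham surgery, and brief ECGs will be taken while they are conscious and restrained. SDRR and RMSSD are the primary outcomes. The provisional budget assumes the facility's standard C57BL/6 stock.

Use C57BL/6 × 129 F1 hybrids instead. Under restraint, C57BL/6 variability is too low to fall much further, which invites a false negative. Hybrids begin some three to four times higher and may lose 60–80% after infarction. Since results vary among laboratories, verify the baseline advantage with ten-minute pilot ECGs from both strains under the intended recording conditions. Size the groups from the hybrids' spread, assuming a smaller reduction, and budget for about half the infarcted animals dying. Compare both outcomes against shams between days 3 and 28.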